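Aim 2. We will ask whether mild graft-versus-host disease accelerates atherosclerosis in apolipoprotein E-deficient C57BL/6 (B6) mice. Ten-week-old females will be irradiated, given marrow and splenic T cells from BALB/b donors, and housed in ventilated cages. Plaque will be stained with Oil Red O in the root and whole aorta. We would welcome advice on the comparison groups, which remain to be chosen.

Review. Your graft supplies both the immune attack and the macrophages from which lesions are built. When a treatment brings its own building material, a control from another source differs in everything that material inherits, and those differences get credited to the treatment.

The customary B6 control graft would do this, because B6 mice are prone to atherosclerosis and BALB strains resist it. In LDL receptor-deficient recipients, BALB/b grafts can give smaller plaques than B6 grafts even while their T cells worsen disease, probably because of donor background. Reports from other laboratories are mixed, and in your knockout this is only a suspicion, but you could end up calling a harmful response protective.

Make the primary comparison BALB/b marrow with T cells against BALB/b marrow alone, which provokes little graft-versus-host disease. Five million of each cell preparation is a reasonable dose to pilot, but donors of either strain must also lack apolipoprotein E, because wild-type marrow would correct your recipients' cholesterol and largely prevent plaque. Run B6 marrow with and without B6 T cells concurrently, to check that enlargement requires a mismatch. Look for a donor effect between the two marrow-only groups, and base the aim on the increase that T cells produce within each donor.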